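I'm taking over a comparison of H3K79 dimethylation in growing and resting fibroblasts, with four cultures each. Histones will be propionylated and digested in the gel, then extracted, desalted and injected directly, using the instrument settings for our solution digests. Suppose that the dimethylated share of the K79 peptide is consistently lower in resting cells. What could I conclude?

Gel extracts are entering a workflow built for solutions, which makes me pause. Carryover from a matrix might starve a later reaction of reagent. That may be why phenyl isocyanate labeling of such peptides is incomplete with 1% stock for an hour, and calls for 5% for 90 minutes. Signal otherwise splits between labeled and unlabeled forms.

For that to happen here, there would have to be a reaction after extraction, and there is none. Propionylation precedes digestion, and all the new N-termini stay free. I'll compare peak areas as usual and, if the difference exceeds the scatter among cultures, conclude that resting cells carry proportionally less K79 dimethylation.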